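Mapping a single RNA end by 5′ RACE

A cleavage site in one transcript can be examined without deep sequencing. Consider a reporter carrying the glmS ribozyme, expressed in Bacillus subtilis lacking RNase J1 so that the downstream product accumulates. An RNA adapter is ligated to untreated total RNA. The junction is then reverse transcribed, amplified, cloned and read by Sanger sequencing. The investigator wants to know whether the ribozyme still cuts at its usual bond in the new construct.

The base beside the adapter is ordinarily taken as +1, the first nucleotide after the cut. Here, a correctly cutting ribozyme is expected to give junctions at +3. Self-cleavage produces a 5′-hydroxyl, whereas the ligase requires a 5′-monophosphate. The molecules recovered are those from which an unidentified cellular activity has removed two nucleotides, leaving a phosphate. A literal reading therefore suggests both a displaced cut and the wrong end chemistry.

To locate the bond, divide the RNA into two portions. Treat one with T4 polynucleotide kinase and ATP, leave the other untreated, and perform RACE on both. Sequence several clones from each. Untreated RNA should yield +3 junctions with few or none at +1, while kinase treatment should also recover +1. Assign the cut immediately before this kinase-dependent end.

For independent support, map the upstream fragment in a strain lacking the four known 3′ exonucleases, dephosphorylating before ligation. Its last nucleotide should adjoin +1. The offset must be checked afresh in wild-type cells or another species.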